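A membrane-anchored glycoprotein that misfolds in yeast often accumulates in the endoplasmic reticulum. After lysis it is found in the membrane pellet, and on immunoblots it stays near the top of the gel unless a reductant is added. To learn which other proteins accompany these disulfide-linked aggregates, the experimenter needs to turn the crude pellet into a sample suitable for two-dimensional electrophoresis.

Keep any washes free of detergent, or omit them. Dissolve the membranes directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then clarify. The Triton X-100 wash customary for inclusion bodies can enlarge membrane-embedded aggregates, probably by letting exposed transmembrane segments stick together. They then resist this buffer and are discarded with the final pellet. Because the evidence is limited and qualitative, confirm recovery by immunoblotting equal proportions of the supernatant and the pellet, after boiling the latter in SDS with DTT.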